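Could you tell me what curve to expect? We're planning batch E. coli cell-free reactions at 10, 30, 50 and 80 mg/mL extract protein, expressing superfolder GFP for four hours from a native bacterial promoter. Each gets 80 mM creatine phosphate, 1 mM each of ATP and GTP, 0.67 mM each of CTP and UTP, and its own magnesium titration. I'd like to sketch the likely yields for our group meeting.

Your series spans an eightfold range of machinery, while nearly everything that supports it stays constant. Ingredients in a complex mixture often have linked optima. As you move one a long way, the others can become badly set, and the curve then reflects the recipe as much as the thing you varied.

For this extract, the important link is with the four nucleoside triphosphates (NTPs). I'd draw the 80 mg/mL point well below an ordinary reaction, at perhaps a fifth of its yield. Extra magnesium may help at 30 mg/mL, but don't count on it at 50. Your group could take that downturn for a hard limit on how much extract a reaction tolerates.

Much of it can be reversed, because denser extract has a higher NTP optimum. That is easy to miss, since high NTPs inhibit dilute reactions. Consumption of nucleotides may be involved, as may ATP's effect on protein solubility, but neither is established.

Call your present NTP level 1×, and run 2× and 3× beside it across the series. At 80 mg/mL, begin with 2× and about 14 mM added magnesium, then retune magnesium at the best dose. The middle concentrations may want less than 2×. These figures rest on one method of extract preparation, so treat them as starting points. For the meeting, sketch a second curve with adjusted NTPs, whose dense end recovers toward the ordinary yield without much exceeding it.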